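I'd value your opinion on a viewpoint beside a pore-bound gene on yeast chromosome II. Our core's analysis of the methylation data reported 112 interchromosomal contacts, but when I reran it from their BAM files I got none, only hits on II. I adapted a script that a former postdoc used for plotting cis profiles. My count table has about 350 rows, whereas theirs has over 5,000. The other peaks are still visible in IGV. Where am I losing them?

You're almost certainly losing them when the script builds the count table, because it is still restricted to chromosome II. That chromosome is about 813 kb of a 12.1 Mb genome, so 350 rows implies bins of roughly 2.3 kb, which would give about 5,200 genome-wide. That matches the core's table, and IGV shows that the reads are there.

Tabulate your table's chromosome column to confirm. If it contains only II, look for a hard-coded chromosome, a region argument in the BAM-reading step, a filter matching the viewpoint chromosome, or a BED or chromosome sizes file covering only II. Rebuild the bins for all 16 nuclear chromosomes using the core's bin width, taking names and lengths from the BAM header to avoid naming mismatches. If the new rows appear but contain zeros, a second restriction remains in the counting step.

Then rerun normalization and testing from scratch, since both depend on the full table, and expect your chromosome II hits to shift a little. Also disable any distance filter or distance-decay correction for the other chromosomes, where distance from the viewpoint is undefined and rows can be silently dropped.

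If you still don't get close to 112, run the core's count table through your downstream code. Recovering their hits points to your counting, while missing them points to your controls or thresholds.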